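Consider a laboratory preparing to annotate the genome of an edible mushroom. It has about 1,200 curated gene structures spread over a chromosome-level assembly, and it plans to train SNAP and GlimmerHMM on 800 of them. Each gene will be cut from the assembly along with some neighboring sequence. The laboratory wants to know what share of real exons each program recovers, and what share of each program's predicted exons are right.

A quick comparison from one shared export could blame a program for errors that come from how its training genes were cut out. In Toxoplasma gondii, with 500 to 1,000 training genes, increasing each flank from 250 to 1,000 bases costs SNAP up to about ten points of exon sensitivity and specificity. That is enough to erase the gain from a fourfold larger training set, yet GlimmerHMM's exon scores hardly shift. This behavior is established on one chromosome of that organism. A mushroom may favor other lengths, so the laboratory should find a length for each program directly.

First, reserve a chromosome for testing, and draw three samples of 800 curated genes from the others. The repeated samples reveal how much scores vary through gene choice alone.

Second, export every sample with 250, 500 and 1,000 bases on each side, keeping the genes identical across lengths. Correct any wrong coordinates and repair genes that either program rejects. A fault common to all the exports can conceal a real difference.

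Third, train both programs on every export, which gives eighteen models.

Fourth, predict genes on the reserved chromosome and score within its curated genes. An exon is correct only if both boundaries match. Sensitivity is the number of correct exons divided by the number of curated exons, and specificity is the number correct divided by the number predicted. Whole-gene accuracy is no substitute, because it can hold steady while exon accuracy falls.

Finally, compare the lengths separately for each program. The result shows which setting works better, without explaining why. Where one length leads by more than the variation among gene samples, adopt it for that program. Where none does, keep the laboratory's usual length.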